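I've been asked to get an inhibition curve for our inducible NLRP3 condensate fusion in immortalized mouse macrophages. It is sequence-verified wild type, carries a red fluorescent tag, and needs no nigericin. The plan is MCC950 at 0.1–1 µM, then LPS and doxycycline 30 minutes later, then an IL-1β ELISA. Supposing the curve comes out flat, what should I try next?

The natural worry is that the drug arrives after inflammasomes have formed, but it goes in before I even induce the protein.

What stands out more is that the tag herds the molecules together, and that alone turns them on. A drug that acts as a latch depends on its target staying closed enough to be latched, and enforced crowding may take that away.

MCC950 is my latch, and the condensate probably loosens the NACHT domain, although that is inferred from drug responses and hasn't been measured. I could waste weeks on longer preincubations, and then wrongly write the construct off as a heap of pyrin domains.

So I should expect that this clustered, trigger-free fusion may resist MCC950, wild type or not, and that going to 10 µM won't help. It can still be using NACHT, because inhibitors with other mechanisms work on such fusions. My next plate will have oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM, harvested at about 11 hours. I'll confirm the MCC950 on R258W, which is constitutively active yet sensitive. I'll also run the panel on a trimerized pyrin domain, and build my curve from the doses that spare it.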